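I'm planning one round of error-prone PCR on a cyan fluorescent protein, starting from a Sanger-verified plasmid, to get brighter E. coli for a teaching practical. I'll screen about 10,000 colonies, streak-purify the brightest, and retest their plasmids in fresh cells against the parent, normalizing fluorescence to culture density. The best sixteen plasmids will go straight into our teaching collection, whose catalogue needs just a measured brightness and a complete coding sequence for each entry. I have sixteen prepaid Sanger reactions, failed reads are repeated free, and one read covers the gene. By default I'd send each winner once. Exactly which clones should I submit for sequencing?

The catalogue needs a complete sequence for each of sixteen entries, so any reaction spent elsewhere leaves an entry unfinished. The gene is about 720 bases, one read covers it, and failures are repeated free, so you need no reserve for second reads. Nor does the parent need a reaction, since you already have its verified sequence.

Some winners could be identical. A gene this size has only about 2,200 possible single-base substitutions, and error-prone PCR favours some of them, so a useful change could easily recur among 10,000 colonies. However, similar brightness cannot tell you which clones are duplicates, and a duplicate still makes a valid entry.

A colony could also look bright because it grew thicker or carried a host mutation, but retesting in fresh cells and normalizing to density deals with both. Streak purification and retransformation likewise make mixed templates unlikely, provided the DNA comes from a single retested colony. A change outside the gene might raise expression, and a coding read would miss it. That would matter if you were claiming an intrinsically brighter protein, but you are recording how bright the cells are with a given plasmid, and that measurement holds whatever the cause.

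I see little risk in your default. Submit the sixteen plasmids that rank highest in the normalized retest, once each, using the same preparations that will go into the collection.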